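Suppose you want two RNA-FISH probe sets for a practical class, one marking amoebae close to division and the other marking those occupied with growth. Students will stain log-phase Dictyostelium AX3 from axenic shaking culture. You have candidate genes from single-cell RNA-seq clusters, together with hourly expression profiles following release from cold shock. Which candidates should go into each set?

Choose division candidates peaking 5–7 h after release, ahead of the second division, and growth candidates peaking around 3 h. Cytokinesis and growth markers from unsynchronized cells are enriched in those respective windows. The first division, at 2–3 h, is more synchronous, but picking genes that peak there risks filling your division set with growth markers. Few cytokinesis markers seem to rise beforehand, an uncounted impression from one time course, so plot every candidate beside division counts. Keep probes whose signal agrees with staging by a PCNA reporter and time since division.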